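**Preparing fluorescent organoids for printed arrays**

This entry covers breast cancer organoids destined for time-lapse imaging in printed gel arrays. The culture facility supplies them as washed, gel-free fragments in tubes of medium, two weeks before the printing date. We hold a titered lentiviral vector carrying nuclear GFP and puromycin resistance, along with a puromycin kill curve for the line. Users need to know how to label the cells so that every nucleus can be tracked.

Use ordinary suspension transduction followed by selection.

The choice of gel matters when vector must reach organoids that are already embedded. Set Matrigel blocks nearly all labeling, whereas a 1:1 mixture with 0.5 wt% alginate microgels allows most organoids to be labeled. Our fragments arrive free of gel, so nothing separates them from the vector, and changing the printing matrix would not improve this transduction.

1. Inspect the fragments and gently break up large clumps. Small pieces expose more of their cells to the medium.
2. Set aside two vector-free samples. One will show background fluorescence, and the other will confirm that puromycin kills unlabeled cells.
3. Add vector to the remaining suspension under the lab's approved lentiviral containment procedures. Use the dose and exposure time established for the line, or try a small dose range first, because lines differ in susceptibility.
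4. Wash the fragments and return them to recovery culture for two to three days. This removes free vector and gives the resistance gene time to be expressed.
5. Apply puromycin at the concentration indicated by the kill curve until the treated vector-free sample has died. Selection removes unlabeled cells, which would otherwise leave gaps in the tracking data.
6. Let the survivors regrow, then compare GFP with a nuclear counterstain in a spare sample. Count labeled cells within organoids, since a green organoid can still contain dark nuclei. Extend selection or sort the cells if many remain dark.
7. Print the labeled organoids in the matrix that the experiment normally uses. Keep them near the surface at a consistent depth, because deep organoids grow poorly.
8. Image a test well before starting the full run. This confirms that the signal is bright enough to separate neighboring nuclei. The arrays need no further vector, because the cells already carry the reporter.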